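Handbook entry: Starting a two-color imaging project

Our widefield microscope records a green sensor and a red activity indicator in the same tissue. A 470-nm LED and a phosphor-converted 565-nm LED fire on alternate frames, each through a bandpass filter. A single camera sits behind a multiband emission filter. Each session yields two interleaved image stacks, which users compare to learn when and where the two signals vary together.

The multiband filter admits green emission even during "red" frames. This matters because the 565-nm LED also emits near 425 nm, which excites green indicators.

1. Check the excitation bandpass against the whole LED spectrum, because a narrow passband does not guarantee violet blocking.
2. Fit a 450-nm longpass after the 565-nm LED unless blocking is verified. Stray green fluorescence dilutes red ΔF/F and can inflate correlations.
3. Record a green-only specimen with the longpass in and out, since there is no established figure for the leak. Dimming beyond normal transmission loss means earlier sessions need repeating.
4. Image purified green protein, red protein and buffer at your working settings. Each protein's slope of blank-subtracted off-peak against on-peak intensity gives its crosstalk ratio C.
5. Where red fluorescence contributes appreciably to blue-lit frames, compute F470 − C(red) × F565 before ΔF/F. This comes after the optical fix because it assumes clean red frames.
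6. Inspect the cross-correlation for a negative zero-lag dip, which suggests overcorrection. Never aim for zero correlation, because real signals can covary.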